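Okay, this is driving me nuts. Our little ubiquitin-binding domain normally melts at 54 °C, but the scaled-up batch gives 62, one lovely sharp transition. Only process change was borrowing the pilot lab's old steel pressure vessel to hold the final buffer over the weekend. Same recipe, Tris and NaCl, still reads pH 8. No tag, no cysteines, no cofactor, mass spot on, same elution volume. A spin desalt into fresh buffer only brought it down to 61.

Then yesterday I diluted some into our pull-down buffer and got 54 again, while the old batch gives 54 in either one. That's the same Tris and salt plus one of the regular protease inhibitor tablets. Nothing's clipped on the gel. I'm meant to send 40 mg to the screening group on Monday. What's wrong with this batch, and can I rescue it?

Your protein has most likely picked up metal, such as iron or nickel, leached from the steel, and it should be rescuable. Histidines and carboxylates can bind metal tightly enough to stabilise the fold and survive desalting, yet lose it in denaturing mass spec. Regular inhibitor tablets often contain EDTA, which would explain the return to 54 °C, so check the label.

Today, melt both batches with and without 2 mM EDTA. A drop from 62 to 54 °C all but confirms it. Also try the old batch in the vessel buffer, which should raise its Tm.

To rescue it, try this on a small portion, then the rest:

- Add 5 mM EDTA from a pH 8 stock and leave it for a few hours, or overnight at 4 °C.
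- Remove the EDTA and metal by gel filtration or three rounds of dialysis, using fresh buffer made in plastic and a cutoff well below your domain's mass.
- Confirm that it melts at 54 °C without EDTA and binds ubiquitin like the old batch, then recheck that you have 40 mg.

If EDTA alone does nothing, test dilution and the tablet separately, and try ion exchange to clean up the batch. Don't send it untreated, because any compound that chelates the metal could look like a hit.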